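Seawater RNA may seem to show plankton switching from photosynthesis to feeding each summer. Yet the switch can disappear under another species database, probably because genes missing from a reference look unexpressed. Resampled reads give no warning.

A new vaccine can likewise look inferior to archived rabbit antibodies, however carefully they are assayed together, because cohorts differ for unknown reasons. Each check repeats the measurement while retaining the source of the discrepancy.

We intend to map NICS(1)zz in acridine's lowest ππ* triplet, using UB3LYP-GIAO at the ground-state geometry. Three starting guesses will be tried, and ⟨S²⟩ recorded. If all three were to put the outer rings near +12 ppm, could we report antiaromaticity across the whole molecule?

All three runs inherit one functional, our counterpart of the database or archive, so their unanimity cannot secure a borderline label. In small acenes, UB3LYP inexplicably adds about 10–30 ppm relative to full π-space CASSCF, even without appreciable spin contamination. Acridine contains nitrogen, so we can only suspect that nonaromatic rings would be mislabelled here too. Running jobs concurrently, as one would vaccine groups, won't help, so test another method.

1. Run state-optimized CASSCF-GIAO with fourteen π electrons in fourteen orbitals, confirming the state by symmetry and configurations.
2. Claim antiaromaticity only for rings that remain clearly positive.
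3. If CASSCF is out of reach, run UHF-GIAO, which tends to err oppositely in acenes, with unchanged geometry and basis.
4. If modest values bracket zero, quote both and report the ring as probably nonaromatic.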